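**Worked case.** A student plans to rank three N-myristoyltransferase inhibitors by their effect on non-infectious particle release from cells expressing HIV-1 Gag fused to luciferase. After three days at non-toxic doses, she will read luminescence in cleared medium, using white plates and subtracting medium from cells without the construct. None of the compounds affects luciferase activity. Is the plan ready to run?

Interference with the reporter, the customary concern, is excluded because the compounds leave the enzyme alone.

The weakness is that a signal with several possible sources is assigned to just one. Such totals run high, and a blank cannot help if the extra source exists only in the real sample. A polyamine coating on carbon nanotubes, for instance, can be overestimated from weight lost on heating in oxygen, probably because coated tubes burn at temperatures that the bare blank survives.

Here the fusion protein would glow inside or outside a particle, so an effective inhibitor could rank last. This needs checking for luciferase, because in Gag-expressing macrophage-like cells, blocking myristoylation can raise supernatant p24 even as particles become undetectable, apparently through release of soluble Gag.

The plan therefore needs a separation step. After clearing at 3,000 g for 10 minutes, she should keep an aliquot for total luminescence and pellet the remainder through 20% sucrose (about 120,000 g, one hour, 4°C). She should blot equal shares of the pellets for Gag and rank the compounds on pelleted Gag relative to vehicle.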